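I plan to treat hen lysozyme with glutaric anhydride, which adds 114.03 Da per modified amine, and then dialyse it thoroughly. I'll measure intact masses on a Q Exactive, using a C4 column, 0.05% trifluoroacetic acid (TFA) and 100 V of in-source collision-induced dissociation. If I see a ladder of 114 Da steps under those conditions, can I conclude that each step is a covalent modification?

Leftover reagent would be most people's concern, but your dialysis deals with that. The weak point is treating survival of a harsh setting as proof of a bond. That only works if the treatment really removes loose passengers, and the number on a control can't establish this.

Each bound TFA adds 113.993 Da, almost exactly your step, so you could overestimate modification. With an intact glycoprotein on the related Exactive Plus, 100 V can leave TFA adducts unchanged at about 30%. All Ion Fragmentation (AIF) at just 10 eV leaves around 3%, probably through better energy transfer in the collision cell. For your protein and instrument this is a suspicion, since source activation does work on some setups.

Run treated and untreated lysozyme with no activation, with 100 V, and with AIF at 10 eV. Adducts should shrink under AIF, while covalent steps should persist only in treated protein. Don't just halve or blend the TFA. Replace it completely with 0.05% difluoroacetic acid, whose own adducts fall at 96.002 Da, keep AIF on, and count the 114 Da steps that remain.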